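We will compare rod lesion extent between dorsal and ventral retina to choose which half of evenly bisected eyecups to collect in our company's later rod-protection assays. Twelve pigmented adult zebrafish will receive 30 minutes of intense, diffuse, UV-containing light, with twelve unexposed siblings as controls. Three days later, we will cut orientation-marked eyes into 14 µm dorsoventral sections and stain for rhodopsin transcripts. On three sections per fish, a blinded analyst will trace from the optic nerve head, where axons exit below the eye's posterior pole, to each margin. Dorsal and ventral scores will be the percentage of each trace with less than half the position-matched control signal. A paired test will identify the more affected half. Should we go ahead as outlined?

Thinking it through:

Loss of rhodopsin transcripts at three days could reflect either dead rods or surviving rods that have reduced expression. Both are light injury, however, and the same readout applies to both halves, so it should serve for locating the lesion. Normal regional differences in rod density are also unlikely to mislead, because each position is compared with the same position in unexposed siblings.

Sampling seems adequate too. Three sections from one fish are not independent, but reducing them to one dorsal and one ventral score leaves twelve pairs. Pairing removes much of the variation in overall damage, so a difference large enough to guide collection should be detectable.

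The dividing point matters more. The optic nerve head lies below the posterior pole, whereas an even bisection passes through the pole. The dorsal trace is therefore longer and includes a strip of central retina that will later be collected with the ventral half. Light lesions in zebrafish tend to be strongest centrally and to spare the margins, so this strip could hold much of the damage.

Using percentages does not correct for that. Suppose a section runs 100 units from the ventral margin, with the nerve head at 40 and a perfectly centered lesion spanning 35 to 65. The dorsal score would be 25 out of 60, or about 42%, and the ventral score would be 5 out of 40, or about 13%. Yet equal halves would each be 30% damaged. Because the offset has the same direction in every fish, a paired test could make this artifact look convincing. A true dorsal excess is plausible, but these scores could not distinguish it from the geometry.

The study should go ahead with one change, since the planned boundary is very likely to favor the dorsal side. Trace each section from margin to margin and divide it at half its length, matching the future eyecup cut, then run the paired test on those equal halves.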